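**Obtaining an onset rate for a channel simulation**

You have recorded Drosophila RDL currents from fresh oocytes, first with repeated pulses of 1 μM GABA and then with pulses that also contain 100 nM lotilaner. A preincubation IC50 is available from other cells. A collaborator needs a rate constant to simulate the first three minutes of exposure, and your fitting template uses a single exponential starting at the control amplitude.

**Likely problem.** The template cannot rise above control, yet lotilaner potentiates on first contact under these conditions. Expect an initial peak around 130%, then peaks holding around 70%. A forced decay mixes two opposing effects, so its rate is not a binding rate.

**Check.** Confirm that GABA was around EC10 or lower and that five 30-second control pulses, given at one-minute intervals, were stable. Divide each test peak and end current by its counterpart in the last control, and multiply by 100. Never discard the first pulse as an outlier or average it with later ones. To exclude a delivery artifact, verify that fipronil inhibits immediately and that pure inactive enantiomer remains within about 10% of control.

**Remedy.** Send the values pulse by pulse, and use a model that permits enhancement before inhibition. Do not fix its plateau from the preincubation curve, which overstates early block.

**Limits.** Support for this behavior is narrow, and its mechanism is untested. Record again before simulating other concentrations, drugs or receptors.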